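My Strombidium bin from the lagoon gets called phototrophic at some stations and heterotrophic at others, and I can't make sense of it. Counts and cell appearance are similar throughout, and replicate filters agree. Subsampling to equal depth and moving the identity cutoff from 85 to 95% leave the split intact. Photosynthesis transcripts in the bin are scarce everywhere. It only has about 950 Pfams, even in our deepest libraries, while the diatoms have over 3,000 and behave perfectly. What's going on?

My best bet is that your reference covers this Strombidium poorly. A bin captures only transcripts resembling its reference, so gaps look like unexpressed genes, whatever the depth or cutoff. With so few Pfams, small but reproducible station differences can tip the classifier either way.

In order of likelihood:

1. The bin is incomplete or mixed. Rebin with identical settings against a second database (say EukProt versus PhyloDB), adding oligotrich transcriptomes the first lacks. Compare Pfams and calls, treating a split seen with only one database as unresolved. Also bin at family level and check whether 18S variants track the split.

2. The proteins are truncated, which is quick to check before rebinning. Strombidium, like many ciliates, reads TAA and TAG as glutamine, so standard translation chops up its proteins while leaving diatoms untouched. Run blastx on a few dozen long contigs and look for TAA or TAG inside conserved alignments. If they're there, retranslate the ciliate contigs with NCBI table 6, then redo the Pfam annotation and predictions. Repeat taxonomic assignment too, including unassigned contigs (--query-gencode 6 in DIAMOND blastx).

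3. The classifier handles ciliates poorly. If a fuller bin still flips, test it on transcriptomes from known heterotrophic ciliates, and see whether your phototrophic calls rest mainly on missing genes.

Some Strombidium do steal chloroplasts, but they keep feeding, so a purely phototrophic call is suspect even if both databases agree. Compare the bin's photosynthesis and digestion transcripts across stations. Poly(A) libraries largely miss plastid transcripts, so check by epifluorescence for intact plastids outside food vacuoles, using glutaraldehyde-fixed cells because Lugol's quenches chlorophyll fluorescence.

If the calls remain unstable, report the bin as unclassified and rely on the microscopy.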